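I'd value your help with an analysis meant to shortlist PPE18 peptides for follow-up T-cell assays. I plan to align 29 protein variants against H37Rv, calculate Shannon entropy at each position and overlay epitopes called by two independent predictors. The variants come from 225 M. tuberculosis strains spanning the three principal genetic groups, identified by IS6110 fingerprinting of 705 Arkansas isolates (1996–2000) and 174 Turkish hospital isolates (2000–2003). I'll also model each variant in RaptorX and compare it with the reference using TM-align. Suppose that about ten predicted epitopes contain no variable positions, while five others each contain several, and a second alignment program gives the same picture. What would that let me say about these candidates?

The first step that could alter the apparent sequence is its recovery from the isolates. PPE18 has close paralogues, PPE19 and PPE60, so cross-amplification or misassigned reads could create clusters of false substitutions, which both aligners would reproduce. This would have to affect whole segments to explain the five variable epitopes. It is unlikely with locus-specific flanking primers and clean reads, and it would mostly add variation, leaving the ten invariant candidates intact. Genuine gene conversion would still count as real antigenic variation.

Collapsing 225 strains into 29 variants also does more than remove duplicates: it gives a singleton the same weight as a common allele. That can change entropy values considerably, but an invariant position has zero entropy under either weighting. Strain counts therefore matter mainly for judging the five variable candidates. Under independent sampling, seeing no change in 225 strains would put its frequency below roughly 1.3%, although relatedness and sampling from two locations weaken that bound.

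Finally, the predictors determine what kind of epitope is being selected. For this purpose they should predict HLA binding or T-cell presentation for relevant alleles. The RaptorX and TM-align comparison adds little, because T cells recognise processed peptides, and models sharing a template tend to resemble each other. It does not affect the sequence-based classification, however.

The supposed result would support calling about ten candidates predicted epitopes conserved across this collection, and five predicted epitopes that are polymorphic, with neither label depending on the aligner. That is a sound shortlist. The ten merit priority for broad strain coverage, ranked by HLA coverage, while the five are best tested as matched reference and variant peptides. Actual recognition remains for the T-cell assays to establish, and the pattern alone does not demonstrate immune escape, protection or worldwide conservation.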